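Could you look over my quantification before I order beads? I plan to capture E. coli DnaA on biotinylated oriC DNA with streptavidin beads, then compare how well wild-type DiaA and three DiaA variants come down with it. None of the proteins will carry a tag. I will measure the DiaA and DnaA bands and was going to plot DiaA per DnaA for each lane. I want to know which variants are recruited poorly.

Change the plot, because DiaA raises DnaA recovery in oriC pull-downs by stimulating its assembly on the DNA. Any variant that stimulates less gets a smaller denominator, concealing some of its shortfall.

Hold the oriC and DnaA inputs constant and add every DiaA at the same dose. Include a reaction without DiaA to establish baseline DnaA recovery, and one without DnaA for each DiaA protein. Read both proteins against standard curves and subtract the DiaA recovered without DnaA. Compare those corrected DiaA amounts, and show recovered DnaA in a second panel.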